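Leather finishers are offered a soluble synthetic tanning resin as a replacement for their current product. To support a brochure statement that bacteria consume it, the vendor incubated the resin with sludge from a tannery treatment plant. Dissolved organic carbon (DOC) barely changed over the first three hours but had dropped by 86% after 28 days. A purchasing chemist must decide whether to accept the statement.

**1. What do these data justify saying?**

They show 86% DOC removal, with biodegradation not distinguished from sorption and possibly much lower. The early sample tests only whether the original resin binds quickly. Products formed over the following weeks could attach to solids or vessel walls.

**2. Which experiment should the chemist request?**

She should request oxygen uptake plus initial and final DOC in one set of sealed bottles, with CO₂ traps and sufficient headspace oxygen. Washed sludge is added at 100–500 mg/L solids and 2.5–4 mg per mg resin carbon. Replicates, blanks, references and toxicity controls are held in darkness at a constant 22–25 °C for 28 days. Biodegradation equals blank-corrected uptake as a percentage of the dose's theoretical oxygen demand, or measured chemical oxygen demand if the composition is uncertain.

**3. How should she read the outcome?**

Uptake of at least 60%, moderately below DOC removal, supports the statement without proving that every component degrades. Lower uptake with a wide gap suggests removal without mineralization. Sorption would still be an inference, which residue analysis can check.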